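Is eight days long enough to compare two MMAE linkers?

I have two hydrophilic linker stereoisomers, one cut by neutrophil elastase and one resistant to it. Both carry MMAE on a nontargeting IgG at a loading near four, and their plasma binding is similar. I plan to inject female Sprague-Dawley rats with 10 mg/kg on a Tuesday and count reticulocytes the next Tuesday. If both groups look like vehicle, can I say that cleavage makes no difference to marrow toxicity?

Best answer: No. Near-normal reticulocytes in both groups are what you should expect at that point, even from linkers with very different effects on marrow. With a pair like yours, four weekly doses produce marked depletion with the sensitive linker and minimal depletion with the resistant one. Your study would end before showing this.

Book the animal room for a month. Give vehicle or either conjugate at 10 mg/kg intravenously on days 1, 8, 15 and 22. Three rats per group can reveal a large effect, though five or six leave more margin.

Keep your day 8 bleed, taking it before the second injection, and count both neutrophils and reticulocytes then and on days 23 and 29. On day 29, collect sternum and femur and grade myeloid and erythroid cellularity. Check that antibody exposure is similar, so that unequal exposure can't explain a gap, and measure unconjugated MMAE, which should be higher with the sensitive linker.

Give all four doses, and base your claim on the last two bleeds and the histology.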